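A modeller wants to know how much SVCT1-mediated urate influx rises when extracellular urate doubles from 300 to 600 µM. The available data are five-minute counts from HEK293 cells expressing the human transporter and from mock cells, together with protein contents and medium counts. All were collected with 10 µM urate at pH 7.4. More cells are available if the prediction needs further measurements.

Scaling up the tracer result predicts an exact doubling, which overstates the rise by ignoring saturation.

Cellular counts per milligram per minute, divided by medium counts per microlitre, give clearance. After mock subtraction, this is C = v/S = Vmax/(Km + S). At tracer levels it reduces to Vmax/Km. The requested ratio, however, is 2(Km + 300)/(Km + 600), with Km in µM, so Km must be found separately.

That takes millimolar urate, and pH 10 makes 1.5 mM workable. One might multiply alkaline clearance by one half for ionisation and by another factor for stress. For SVCT1 over five minutes, the appropriate overall factor is about one.

This factor is empirical and thinly supported. Measure C(pH 10)/C(pH 7.4) at 10 µM, with equal sodium and 20 mM CAPS in the alkaline buffer. If it is near one and cells are intact, collect the alkaline series and fit C × S = Vmax × S/(Km + S).

A Km around 1.5 mM would imply a 1.7-fold rise. Treat that as provisional, because such a Km is poorly constrained, and both constants could shift with pH while their ratio holds. Check it against urate's inhibition of ascorbate uptake at pH 7.4.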